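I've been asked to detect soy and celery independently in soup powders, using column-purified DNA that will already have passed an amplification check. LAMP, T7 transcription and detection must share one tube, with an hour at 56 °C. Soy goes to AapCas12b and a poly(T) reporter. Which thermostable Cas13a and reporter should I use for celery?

Inhibitors from spices would be most people's concern, but the amplification check covers that.

I'm more interested in putting two cutters within reach of the same probes. Fluorescence tells me that something was cut, without saying by what, so any overlap in substrates lets one target impersonate the other.

My reflex would be TccCas13a with its mixed-base RNA reporter. However, activated AapCas12b can cut that RNA, so a powder containing only soy might be rejected for celery. Other labs' experience is mixed, and blanks can't settle it because they leave Cas12b idle.

So I'll first give that mixture abundant synthetic soy target alone and compare the RNA channel with a no-target tube. If it stays flat, TccCas13a can have celery. If it lights, TccCas13a is fit only for an internal control, and I'll use HheCas13a with 1 µM poly(U), which AapCas12b spares. Before ordering in bulk, I'll screen primers and guides to make sure HheCas13a gives a usable signal in one pot.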